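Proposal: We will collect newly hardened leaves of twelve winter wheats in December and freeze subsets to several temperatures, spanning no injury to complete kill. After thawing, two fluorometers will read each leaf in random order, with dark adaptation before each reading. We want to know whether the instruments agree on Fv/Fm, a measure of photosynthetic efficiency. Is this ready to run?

Review: The early harvest made me pause, since a specimen's past can persist through a standard test. Cancer cells starved of serum, for example, can later fail to form colonies even with serum restored. In wheat, freshly hardened leaves predict winter survival less well than undamaged leaves gathered after prolonged frost. A survival ranking would call for late-winter sampling, and for checking that reaction-centre density, trapping and electron transport correlate negatively with dissipation.

Your leaves may well respond differently from February ones. However, each brings the same history to both instruments, and you are predicting nothing about survival. Your freezing series also supplies the range of values needed. Go ahead in December, plot each paired difference against its mean, and report the bias and limits of agreement.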